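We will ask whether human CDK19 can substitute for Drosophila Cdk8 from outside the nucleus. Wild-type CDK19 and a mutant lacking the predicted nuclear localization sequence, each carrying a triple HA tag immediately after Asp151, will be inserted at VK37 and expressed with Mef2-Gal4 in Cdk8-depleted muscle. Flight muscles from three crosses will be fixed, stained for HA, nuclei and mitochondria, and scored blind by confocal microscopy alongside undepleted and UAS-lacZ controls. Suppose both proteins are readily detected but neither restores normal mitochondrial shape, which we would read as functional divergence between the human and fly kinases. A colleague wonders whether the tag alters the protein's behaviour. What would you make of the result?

Most components here have little scope to mislead. The shared VK37 site equalizes position effects, UAS-lacZ controls for Gal4 dilution, and undepleted muscle reveals any distortion of mitochondria by dissection, fixation or staining.

The tag needs closer attention because of where it sits. Triple HA is often harmless at a terminus, but residue 151 lies within the kinase domain. In CDK19, as in CDK8, Asp151 is the catalytic aspartate of the HRDLKPAN loop. It positions the substrate hydroxyl, while the lysine and asparagine just beyond it help bind phosphate and magnesium. Inserting roughly thirty residues immediately after it splits this machinery apart. That will almost certainly abolish kinase activity and may also disturb folding. Both constructs carry the insertion, so even the nominal wild type is expected to be inactive.

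Strong staining offers no reassurance, because the antibody recognizes a short peptide whether or not the surrounding kinase works. Two detectable proteins that fail to rescue are just what would be expected even if human CDK19 could fully replace fly Cdk8.

The colleague's concern is therefore the likeliest explanation, and the result supports no conclusion about divergence or action outside the nucleus. Both constructs should be rebuilt at VK37 with a terminal tag on a flexible linker, alongside untagged CDK19 and an RNAi-resistant fly Cdk8 positive control. If wild-type CDK19 then rescues, the localization mutant becomes informative once its nuclear exclusion is confirmed. Divergence becomes credible only if fly Cdk8 rescues while intact, expressed CDK19 does not.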